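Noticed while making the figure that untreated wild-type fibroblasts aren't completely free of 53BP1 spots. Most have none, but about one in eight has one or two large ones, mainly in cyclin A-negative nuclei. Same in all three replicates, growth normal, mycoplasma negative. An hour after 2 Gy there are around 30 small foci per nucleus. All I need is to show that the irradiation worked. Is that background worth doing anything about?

No, that background is normal, and you can go ahead with the figure. One or two large spots in cyclin A-negative nuclei are the classic appearance of 53BP1 nuclear bodies. These form in G1 around DNA that was incompletely replicated in the previous cycle and carried through mitosis, often at fragile sites. Seeing them in about one in eight cells is unremarkable for healthy cultured fibroblasts, especially with consistent replicates and normal growth.

Your irradiation clearly worked. Around 30 small foci an hour after 2 Gy is in the expected range, and your untreated cells average only about 0.1 to 0.25 spots per nucleus, so the background cannot affect the conclusion.

For the figure, I'd do the following:

1. Show untreated and irradiated fields with identical acquisition and display settings. Choose a representative untreated field, even if it includes a nuclear body, and set the contrast so that the small induced foci are visible.
2. Plot foci per nucleus for both conditions, with the three replicate means overlaid. About 50 to 100 nuclei per condition per replicate is plenty. If you prefer a single number, the percentage of nuclei with more than five foci will separate the groups cleanly.
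3. Apply the same counting rules to both conditions and leave the large spots in. There is no need for size filtering or background subtraction with a difference this big.
4. Add a sentence to the legend, such as: "Occasional large foci in untreated cells, mainly in cyclin A-negative nuclei, are consistent with spontaneous 53BP1 nuclear bodies." If you want references, Lukas and colleagues and Harrigan and colleagues both described them in 2011.

You don't need extra staining or a fresh batch of cells for this. The cyclin A result you already have should answer any reviewer who asks about the spots.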